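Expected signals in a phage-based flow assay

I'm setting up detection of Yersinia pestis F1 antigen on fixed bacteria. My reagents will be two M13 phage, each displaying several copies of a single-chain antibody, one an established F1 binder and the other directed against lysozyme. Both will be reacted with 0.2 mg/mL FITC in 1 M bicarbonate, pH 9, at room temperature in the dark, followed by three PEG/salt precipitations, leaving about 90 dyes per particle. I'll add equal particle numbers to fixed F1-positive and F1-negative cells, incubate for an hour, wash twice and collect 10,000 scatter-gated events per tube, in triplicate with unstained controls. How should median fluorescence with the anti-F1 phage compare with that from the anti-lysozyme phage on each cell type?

The straightforward expectation is that only the anti-F1 phage on F1-positive cells will give a strong signal. F1 is an abundant surface polymer, and each bound particle brings about 90 fluoresceins, so even a hundred particles would put roughly 9,000 dyes on a cell, well within reach of an ordinary cytometer.

What could undo this is the labelling itself. FITC reacts with amino groups on the antibody as well as on the phage coat, and modifying a lysine in the binding site could weaken recognition. For that to remove the signal, most displayed antibodies would have to be disabled. M13 has roughly 2,700 copies of its major coat protein, however, so 90 dyes amounts to about one per 30 subunits. At that level only a few percent of accessible amines are modified, and the chance of hitting a critical one on any given antibody is small. Each particle also displays several copies, so losing one would seldom stop it binding.

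The remaining background is well covered by the design. Three precipitations should remove nearly all free dye, and the two reagents share the same coat, dye load and particle number, so nonspecific sticking to fixed cells should be similar for both.

The straightforward expectation therefore holds. On F1-positive cells, median fluorescence with the anti-F1 phage should be clearly higher than with the anti-lysozyme phage, plausibly by around tenfold or more, although that figure is rough and depends on antigen level, phage concentration and instrument background. On F1-negative cells, the two phage should give similarly low medians, at or slightly above the unstained controls, with a ratio close to 1.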